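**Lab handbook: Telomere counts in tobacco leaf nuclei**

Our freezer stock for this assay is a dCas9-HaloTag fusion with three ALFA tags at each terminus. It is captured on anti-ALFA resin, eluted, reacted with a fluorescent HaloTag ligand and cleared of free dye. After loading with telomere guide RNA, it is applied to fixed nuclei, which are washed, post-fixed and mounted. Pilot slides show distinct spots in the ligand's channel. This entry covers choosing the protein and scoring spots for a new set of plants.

1. Identify the source of the fluorescence, because this decides whether the tag layout matters. When dCas9 is stained with an anti-ALFA minibody and a secondary antibody, three tags per terminus yield only about half the signal of six per terminus. Here the light comes from the HaloTag ligand, and the ALFA tags are simply purification handles.

2. Use the existing stock. Each HaloTag binds one ligand regardless of the number of ALFA copies, so longer arrays would add no fluorescence.

3. Apply the same concentration of guide-loaded protein to every slide, and keep the washes identical. This prevents handling differences from being mistaken for differences between plants.

4. Include a slide with labelled protein but no guide. It reveals aggregates and nonspecific binding that could be scored as telomeres.

5. Collect image stacks through whole nuclei at a fixed, unsaturated exposure, so that spots above or below the central plane are included.

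6. Count spots with one threshold throughout. Report spots per nucleus, since neighbouring telomeres can merge into a single spot.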